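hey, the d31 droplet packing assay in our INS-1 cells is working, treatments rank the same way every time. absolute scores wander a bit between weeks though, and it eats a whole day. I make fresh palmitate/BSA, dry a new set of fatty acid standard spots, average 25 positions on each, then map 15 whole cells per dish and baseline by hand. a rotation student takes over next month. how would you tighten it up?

I'd start by batching the palmitate/BSA, since variable complexing is a common cause of wander. Make one stock from a single lot of fatty acid free BSA at your current ratio, and freeze single-use aliquots at −20 °C. Thaw at 37 °C and discard any that stay cloudy.

Next, overlay the 25 spectra from each standard spot. Dried palmitic/oleic acid can mix unevenly, so each new set may shift your scale. If positions disagree, switch to the phospholipids DOPC and DPPC-d62, dried from chloroform at ratios from 0:1 to 8:1, which also match ordered droplets better. Calibrate fully once, confirming that about ten positions per spot agree and that the series fits your INS-1 droplets. Store the set sealed and cold under argon, then just check silicon and about five positions on a high and a low standard each session, remaking them if they drift. Keep stage temperature constant too, because packing is sensitive to it.

For time, swap whole-cell maps for point spectra on five to ten droplets in each of about ten cells, chosen by a fixed rule. Subsample your old maps first to check that the ranking survives, and keep mapping if you need droplet size or location. Script the baseline and fit with fixed settings. Rerunning old data through that script will also show how much wander came from hand baselining.

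Include the same control treatment every run and report differences from it, which absorbs much of the remaining drift. Stick to one serum lot and a narrow passage range.

Before handover, run the old and new versions side by side once, then have the student measure the same dishes as you from a one-page protocol.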